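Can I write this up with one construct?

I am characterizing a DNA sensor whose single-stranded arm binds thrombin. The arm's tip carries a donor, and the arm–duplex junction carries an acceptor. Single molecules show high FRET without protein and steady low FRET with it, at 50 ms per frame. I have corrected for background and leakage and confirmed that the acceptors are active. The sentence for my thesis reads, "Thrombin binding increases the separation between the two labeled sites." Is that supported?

Best answer: A FRET trace reports on the separation of two dyes and says little about what else either dye is near. That becomes a problem when someone uses low tip-to-junction FRET to argue that an arm never loops back. The tip could be visiting another patch of duplex, and that argument would require comparing acceptors at the junction and a few base pairs inside.

Your sentence concerns only the two labeled sites, which are exactly what you measured. It would hold even if the tip did visit some other patch, so one construct is enough.

Go ahead with the usual analysis. Cut each trace before photobleaching, calculate efficiency from the corrected intensities, and compare the free and bound distributions across replicates. If you want a distance, use r = R0(1/E − 1)^(1/6), where E is efficiency and R0 is your dye pair's Förster radius. Call the result approximate, since dye orientation and surroundings affect it. Give your frame time in the methods, and keep the sentence as written.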